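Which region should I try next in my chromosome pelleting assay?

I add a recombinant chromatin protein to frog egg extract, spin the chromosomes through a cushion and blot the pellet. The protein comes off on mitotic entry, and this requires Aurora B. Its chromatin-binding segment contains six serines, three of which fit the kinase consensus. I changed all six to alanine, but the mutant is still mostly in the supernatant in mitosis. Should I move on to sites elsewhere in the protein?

Your six substitutions sit inside the segment that binds chromatin. They may have removed the phosphorylation sites and also weakened attachment enough to make phosphorylation unnecessary. An empty pellet looks the same either way, so you have not excluded this region.

Change only the three consensus serines to alanine. Prepare overlapping doubles, a quadruple including one neighbour, the three non-consensus substitutions alone, and a consensus-site glutamate version in parallel. Pellet them alongside wild type and 6A with equal inputs, and pursue whichever remains most strongly on mitotic chromosomes. The glutamate protein should come off more readily, though acidic residues are imperfect mimics.

Meanwhile, repeat your existing comparison with Aurora B depleted. If wild type stays on while 6A comes off, the mutant has escaped regulation. A salt series on interphase chromatin will probe its grip, and purified kinase will show how much phosphorylation each variant retains.

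I cannot say how often this happens, since the precedent is one protein and the loosening was inferred. These controls will test it for yours.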